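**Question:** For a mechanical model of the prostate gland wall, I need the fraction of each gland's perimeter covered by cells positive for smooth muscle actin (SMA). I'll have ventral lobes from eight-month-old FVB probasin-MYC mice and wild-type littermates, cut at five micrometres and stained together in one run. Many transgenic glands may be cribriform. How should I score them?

**Best answer:** People will warn you about variation between staining batches, but you have only one. The other thing to ask of any marker is whether it's being used to vouch for some later event, since that credits cases which never get so far.

With SMA in these mice, the later event would be invasion. Cribriform lesions often lose nearly the entire sheath while keeping basal cells, so unequivocal carcinoma requires infiltration and complete loss of keratin 5 or p63. Nor would striking nuclei identify their microinvasive buds, which are less atypical than intraepithelial neoplasia.

Your model, though, takes SMA coverage itself as its input, and you infer no later step. Just trace each perimeter on coded images, apply one staining threshold, and divide the positive length by the total. Summarise by mouse, and put those fractions into the model.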